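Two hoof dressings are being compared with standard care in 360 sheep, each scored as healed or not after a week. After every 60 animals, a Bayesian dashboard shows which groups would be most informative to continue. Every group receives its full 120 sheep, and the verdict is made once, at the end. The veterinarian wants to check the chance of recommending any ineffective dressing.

**When can interim calculations inflate false positives despite a fixed total?**

They can when arms are dropped by expected loss, probably because misleading early estimates get frozen. The remedy then is a larger first stage.

**Does that apply to these sheep?**

It does not. Each group reaches 120 whatever the dashboard shows, so no estimate is frozen.

**What should the veterinarian do?**

She should simulate an ordinary single-stage trial with equal healing rates, apply her final rule, and count how often either dressing wins. If that fraction meets her target, she can proceed.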